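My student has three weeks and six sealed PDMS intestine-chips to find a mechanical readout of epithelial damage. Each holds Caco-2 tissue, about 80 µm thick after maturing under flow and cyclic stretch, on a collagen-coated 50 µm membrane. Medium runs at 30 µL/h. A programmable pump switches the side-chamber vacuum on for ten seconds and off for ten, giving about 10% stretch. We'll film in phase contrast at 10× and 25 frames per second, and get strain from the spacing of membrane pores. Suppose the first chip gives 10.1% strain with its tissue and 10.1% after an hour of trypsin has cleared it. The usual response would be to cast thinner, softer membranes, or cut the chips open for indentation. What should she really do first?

Let's ask whether we should have expected the strain to change. Taking typical moduli of 1 MPa for PDMS and 1 kPa for epithelium, stiffness times thickness is 50 N/m for the membrane and 0.08 N/m for the tissue. Removing the tissue would then shift 10.1% strain by less than 0.02 percentage points, even before we count the chamber walls. So we needn't blame incomplete trypsinization or poor tracking. A membrane ten times softer would still give a small shift, at the cost of much of her three weeks. Indentation would sense the tissue, but it sacrifices scarce chips and prevents following damage in the same one.

However, we have compared only the extent of stretch, which tells us about elastic resistance once motion has stopped. Tissue is also viscous, and it resists more while it is being deformed quickly. It could therefore slow the approach to 10.1% without altering the final value. The pump already applies repeated steps, and the films give 250 frames for each ten second phase, so any such delay may already be recorded.

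Could we see it? The pump, tubing and PDMS have their own lag, which may swamp the tissue's contribution. But the same chip before and after clearing shares those delays, and averaging cycles improves timing precision. The slow medium flow is the same in both films, so it should not create a difference. We can't promise a signal, but looking costs about a day and no chips.

She should first reanalyse the existing films as strain against time, comparing cycle-averaged rise and relaxation curves with and without tissue. Any difference should exceed the variation between repeat recordings of the cleared chip, with its tubing undisturbed, before she spends the other five on graded damage. I'm confident this is the right first step, though whether the lag is large enough remains open.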